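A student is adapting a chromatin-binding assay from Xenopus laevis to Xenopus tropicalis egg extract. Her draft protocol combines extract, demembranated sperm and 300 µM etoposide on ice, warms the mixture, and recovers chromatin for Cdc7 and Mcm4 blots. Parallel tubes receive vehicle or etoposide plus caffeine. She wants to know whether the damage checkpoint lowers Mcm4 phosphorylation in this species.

She should first move the etoposide addition to after nuclear formation.

**Question 1. What would go wrong with her draft?**

Etoposide traps topoisomerase II as it loads onto decondensing sperm. In laevis extract, this leaves undersized nuclei with reduced Cdc7, a loss that needs no checkpoint. She could mistake disturbed assembly for signalling.

**Question 2. How should she choose the time?**

She should start from about 30 minutes after sperm addition and adjust by microscopy, dosing once nuclei form and before replication begins. Reports are inconsistent even for laevis, so she must check that the rule transfers. She can compare dosing at 0, 15 and 30 minutes, with and without 5 mM caffeine, measuring nuclear size, Cdc7, Mcm4 and checkpoint activation at matched times.

**Question 3. Suppose caffeine restores the Mcm4 shift after early dosing, but Cdc7 remains low. What follows?**

She has two effects, and only the fall in phosphorylation depends on the checkpoint. That fall probably also requires the Cdc7 shortage, because Cdc7 ordinarily outruns the phosphatase PP1 that the checkpoint recruits.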